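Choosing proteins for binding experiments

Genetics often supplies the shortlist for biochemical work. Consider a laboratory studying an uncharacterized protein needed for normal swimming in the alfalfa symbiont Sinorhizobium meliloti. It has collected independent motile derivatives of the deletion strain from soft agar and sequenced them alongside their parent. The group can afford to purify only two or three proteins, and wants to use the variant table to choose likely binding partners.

A useful shortlist depends on knowing which mutations answer the deletion. Soft agar also rewards general improvements in spreading, and these can fall in the same gene in every derivative. Choosing by frequency may commit months of purification to an unrelated protein.

Before ordering constructs, grow independent wild-type colonies under identical conditions for the same time, and purify cells from their edges. Sequence at least two such isolates and their parent. List the new variants in each background, including large deletions. Move genes that appear on both lists to low priority, as probable adaptations to the agar. If a frequent gene is absent from the controls, sequence it in more wild-type edge isolates before trusting it.

Next, organize the mutant-specific changes by operon and pathway. Several genes hit once each within a relevant pathway can make the best shortlist.

This approach rests on limited evidence, and shared mutations may assist rescue. Rebuild candidates in the unselected mutant, score spreading early, and purify proteins whose alleles reverse the defect. Suppression alone does not establish binding.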